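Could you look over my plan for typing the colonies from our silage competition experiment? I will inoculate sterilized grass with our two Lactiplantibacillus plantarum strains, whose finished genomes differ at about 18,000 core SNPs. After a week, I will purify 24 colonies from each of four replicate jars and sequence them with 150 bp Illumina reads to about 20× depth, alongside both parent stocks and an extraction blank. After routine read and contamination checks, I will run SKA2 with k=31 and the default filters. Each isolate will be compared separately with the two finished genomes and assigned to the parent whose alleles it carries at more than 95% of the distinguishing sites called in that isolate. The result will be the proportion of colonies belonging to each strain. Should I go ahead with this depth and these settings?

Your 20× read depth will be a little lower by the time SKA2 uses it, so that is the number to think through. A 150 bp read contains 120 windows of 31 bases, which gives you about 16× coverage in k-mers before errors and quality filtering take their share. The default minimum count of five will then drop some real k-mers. How many depends on read quality, and losses climb steeply as the surviving coverage approaches five, so it is safer to ask whether your assignment would survive losing most sites. Suppose only a fifth were called. You would still have about 3,600 markers, and a pure colony should match its parent at virtually all of them. Because your denominator is the sites called in that isolate, the absent ones cannot drag it below 95%.

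Such a loss would be serious if you wanted exact SNP distances, or needed each site to be present in nearly all 96 isolates. Your separate comparisons with two finished genomes require neither. New mutations and errors that pass the filters should be negligible on this scale, and you already purify the colonies and include both parent stocks and a blank.

The uncertainty in your proportions will come mainly from colony sampling and differences between jars, which deeper sequencing would not reduce. I would go ahead with the depth and settings you propose.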